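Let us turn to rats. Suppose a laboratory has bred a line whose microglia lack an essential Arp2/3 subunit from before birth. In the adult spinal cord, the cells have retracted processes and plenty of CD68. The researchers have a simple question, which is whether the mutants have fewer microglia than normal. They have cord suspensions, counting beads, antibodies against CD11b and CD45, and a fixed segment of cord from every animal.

A specialist would seize on the words "from before birth." In mice, developmental Arp2/3 loss can raise activation markers while identity markers fall unevenly. The microglia can stay CD45-low, with some keeping high CD11b and others losing much of it. If that happens in these rats, a count of CD11b-bright cells will report living cells as missing. Searching at higher CD45 because the tissue looks reactive would not recover them.

Now, the evidence comes from one mouse model, so in rat cord this is a possibility to test. Here is how you test it.

First, gate live, single CD45-positive events. Remove T cells, B cells, monocytes and neutrophils. In mice you would use CD3, CD19, Ly6C and Ly6G, so choose validated rat markers for those same lineages. Do not insist on P2RY12 or TMEM119, because they may decline as well.

Second, and this is what decides your count, display the complete CD11b range before placing a boundary. A fluorescence-minus-one sample, containing every stain except CD11b, shows you the background.

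Third, if the CD45-low band holds two populations, count both against your beads. For each rat, report the total, the fraction low/(low + high), and both markers' intensities in each population. A small CD45 rise remains possible, so measure it.

Fourth, go to the fixed tissue, where dissociation cannot mislead you. Check IBA1 against nuclear PU.1 in mutants and controls, because IBA1 can fail too, as it does in Irf8-knockout mice. Score CD11b among IBA1-positive cells if that marker holds, and among parenchymal PU.1-positive cells otherwise. Sections and cytometry differ in sensitivity, so their percentages may disagree. Include Cre-only animals if Cre drives the deletion.

Finally, to characterize the dim cells, sort both populations for bulk sequencing, or all CD45-positive cells for single-cell sequencing. Establishing where they came from would take fate mapping.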